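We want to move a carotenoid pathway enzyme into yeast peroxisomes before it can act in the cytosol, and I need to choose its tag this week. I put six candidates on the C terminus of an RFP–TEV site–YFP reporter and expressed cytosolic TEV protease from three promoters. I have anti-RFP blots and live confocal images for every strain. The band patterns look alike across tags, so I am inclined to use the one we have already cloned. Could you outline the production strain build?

Your protease binds a protein bound for an organelle that accepts folded cargo along with its partners. TEV can probably ride in and keep cutting, so matching bands could conceal a tenfold difference in import. That entry route is inferred, but you can test the ranking with your images before building anything.

1. Outline peroxisomes using YFP, which always keeps the tag. RFP cut off beforehand stays outside, while RFP cut off afterward stays inside.
2. In unsaturated images taken with identical settings, subtract background and divide mean peroxisomal RFP by mean cytosolic RFP to get B.
3. Calculate the fraction imported before cleavage, f = Bv/(Bv + 1 − v). Here v, the peroxisomal share of cell volume, is about 0.0085 for glucose-grown yeast.
4. Compare tags at one protease level that leaves measurable RFP in both compartments.

Build with the tag giving the highest f, after confirming that its RFP is punctate without protease. Then check localization of the tagged enzyme itself, since heavy expression can saturate import.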